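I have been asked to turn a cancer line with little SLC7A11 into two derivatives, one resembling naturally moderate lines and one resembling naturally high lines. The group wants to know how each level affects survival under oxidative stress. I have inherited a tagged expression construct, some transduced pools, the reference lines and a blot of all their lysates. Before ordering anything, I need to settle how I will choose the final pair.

Each band on that blot comes from dissolving whole cells, so it combines surface SLC7A11 with any that never got there. Reaching the surface takes SLC3A2, which other transporters already use. That is probably why introduced SLC7A11 tends to yield less uptake than an equal amount of endogenous protein. Even my moderate derivative is likely to undershoot if I match bands. Plentiful SLC3A2 would not reassure me, nor would a rise over the parent.

I will therefore choose by transport.

1. I will assay the parent and references together in 12-well plates, using 5 µM cystine and 0.04 µCi of [14C]cystine per well. I need a time point in the linear range and an erastin control for specificity. The cells must be unstressed, since peroxide raises uptake and glutamate depletion lowers it.
2. I will divide each line's background-corrected counts per cell by the parent's. I anticipate two- to fivefold for moderate lines and around tenfold for high ones, but my references set the targets.
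3. I will make and assay a range of expression levels, deliberately including bands well above the references.
4. I will pick and name the pair by uptake, however excessive their bands look. This is the decision that matters most.
5. I will compare uptake per unit of total protein with normalised band intensity to estimate my shortfall. If we need its cause, I will measure surface SLC7A11 and try adding SLC3A2.

Then I will check that each derivative behaves like its reference. In 1 mM peroxide, about fivefold uptake can protect while about ninefold can increase death, so a missed target could invert our answer. Glucose withdrawal is less informative because both levels become sensitive.

I cannot borrow a correction factor. The mismatch rests on a few C-terminally tagged lines, competition is unproven, and the tag or background could contribute.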